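A component that is put out of action but left in place can go on influencing its surroundings. Starvation and certain drugs both switch off the growth regulator mTORC1, but only starvation releases it from lysosomes. Starvation draws another protein complex to those organelles, while the drugs drive it away, possibly because the stranded regulator occupies shared anchors.

Likewise, fly embryos need blood cells to supply collagen for nerve cord shortening. Immobilising these cells impairs shortening more than eliminating them does, probably because they continue to secrete collagen where they are stuck, in the head.

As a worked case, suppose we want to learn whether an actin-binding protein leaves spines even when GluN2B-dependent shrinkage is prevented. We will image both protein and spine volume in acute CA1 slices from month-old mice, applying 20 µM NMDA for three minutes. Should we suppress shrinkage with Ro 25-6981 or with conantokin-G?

Both options leave their target present, so the choice turns on what each allows it to keep doing. As immobilised cells still secrete, receptors inhibited allosterically by Ro 25-6981 still bind agonist and signal through the GluN2B tail. Here the result is too little effect: spines shrink normally despite a halved current, and the intended comparison is lost.

Removing the receptor is unnecessary, because shrinkage depends on agonist binding, which can be blocked competitively. Choose conantokin-G, applied at 2 µM for 40 minutes before recording and throughout. Confirm against vehicle that most volume loss is prevented before interpreting the protein's movement.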